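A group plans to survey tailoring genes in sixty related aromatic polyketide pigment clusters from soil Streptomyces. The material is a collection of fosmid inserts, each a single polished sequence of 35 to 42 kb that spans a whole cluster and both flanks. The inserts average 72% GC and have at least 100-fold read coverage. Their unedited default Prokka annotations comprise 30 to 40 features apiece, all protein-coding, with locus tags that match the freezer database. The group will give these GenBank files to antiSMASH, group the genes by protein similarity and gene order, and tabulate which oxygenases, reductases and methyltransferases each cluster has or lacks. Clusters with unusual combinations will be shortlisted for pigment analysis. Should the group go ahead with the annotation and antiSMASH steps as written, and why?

Because the table records absences as well as presences, the main concern is whether Prokka could have missed real genes. antiSMASH normally uses the coding features supplied in a GenBank file, so an omission would carry through and could make an ordinary cluster look unusual.

Short, GC-rich inputs are one possible cause. A single fosmid offers little sequence for training a gene finder, and 72% GC produces long spurious reading frames. However, Prokka switches Prodigal to its pretrained metagenomic models for inputs this small, and those models cover high-GC DNA. Finding 30 to 40 coding features in 35 to 42 kb also fits the usual Streptomyces density of roughly one gene per kilobase. That argues against widespread loss, although it cannot guarantee every call.

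Prokka can also discard coding predictions that overlap RNA features, so a false RNA call could erase a tailoring gene. These annotations contain only protein-coding features, which rules out that route.

Broken or truncated genes could likewise mimic absence. Polished sequence at 100-fold coverage or better makes artificial frameshifts unlikely, and each insert spans the whole cluster and both flanks, so partial genes lost at the ends should lie outside the pathway.

Finally, default Prokka product names are often vague, and a real oxygenase might be labelled a hypothetical protein. That would matter if the table relied on names, but antiSMASH searches the protein sequences with its own profiles, and the group will compare genes by similarity and order. An occasional misplaced start codon would rarely change the family assigned to an enzyme of this size.

The group should go ahead with both steps as written, which also preserves the locus tags linked to the freezer database. The files can be expected, with high confidence, to support a reliable survey of tailoring gene families and a sound shortlist for pigment analysis.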